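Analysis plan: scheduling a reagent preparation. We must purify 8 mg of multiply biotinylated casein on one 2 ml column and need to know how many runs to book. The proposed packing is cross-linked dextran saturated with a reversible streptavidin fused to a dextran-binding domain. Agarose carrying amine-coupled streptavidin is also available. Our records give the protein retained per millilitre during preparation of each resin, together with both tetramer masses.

The bed is fixed at 2 ml, so ligand density will govern the schedule. A saturated fusion resin can carry so few tetramers that, despite better orientation, it needs about twice as many runs.

We will calculate each capacity in mg/ml as nmol tetramer/ml × targets per tetramer × target kDa ÷ 1,000, provisionally using 1 target for amine coupling and 1.5 for the fusion. These factors rest on limited evidence, so we will check capacity by overloading. We will select the higher capacity and book 8 ÷ (0.8 × 2 × capacity) runs, rounded up.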